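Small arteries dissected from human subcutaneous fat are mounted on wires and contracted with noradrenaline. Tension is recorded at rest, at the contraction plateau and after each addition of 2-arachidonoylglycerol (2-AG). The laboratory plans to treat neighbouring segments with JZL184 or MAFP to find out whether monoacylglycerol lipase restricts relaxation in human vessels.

Choose an inhibitor concentration that, without 2-AG, leaves contracted segments as steady as vehicle does throughout a curve's duration. The reason follows from how relaxation is calculated.

With resting tension B, plateau tension C and current tension T, fractional relaxation is R = (C − T)/(C − B). Suppose, as a simple model, that the inhibitor removes a fraction d of the plateau's active tone and 2-AG removes a fraction r of the remainder. Then T − B = (C − B)(1 − d)(1 − r), which gives R = r + d(1 − r).

Thus R can rise even when r is unchanged. Using micromolar inhibitor to guarantee blockade risks increasing d, whereas interpreting R requires d to be near zero.

Because both drugs bind covalently, time can substitute for concentration. Begin with a 40-minute exposure to 300 nM JZL184 or 30 nM MAFP, and step down if tone fades. These amounts enhance 2-AG responses in rat mesenteric arteries. Direct relaxation above them is only sketchily described, so the human limit must come from your own control.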